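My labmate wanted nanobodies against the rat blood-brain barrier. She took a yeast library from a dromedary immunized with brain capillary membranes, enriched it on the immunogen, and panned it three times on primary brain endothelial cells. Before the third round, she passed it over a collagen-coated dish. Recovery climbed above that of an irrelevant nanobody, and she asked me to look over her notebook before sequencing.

Her pool could hold more matrix binders than surface binders, since capillary preparations and cultured endothelium can both supply matrix. Either kind beats an irrelevant nanobody, and a late pass over collagen probably removed few. She should repeat the panning, beginning every round with two hours at 4°C on the endothelial cells' own decellularized matrix and moving only unbound yeast onto live cells. The fraction recovered from cells, divided by the fraction recovered from matrix, should finish well above one. This remedy has little direct testing, so single clones need the same comparison.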